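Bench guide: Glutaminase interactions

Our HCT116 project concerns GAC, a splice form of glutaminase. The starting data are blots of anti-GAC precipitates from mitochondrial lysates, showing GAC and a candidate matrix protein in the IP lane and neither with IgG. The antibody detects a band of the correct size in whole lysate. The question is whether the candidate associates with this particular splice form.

A partner band arises whenever a protein travels with anything the antibody captures. In native lysate, that may include the other splice form, KGA, even when denaturing blots look selective and IgG is blank.

1. Locate the immunogen and compare it with KGA, since the forms share most of their length.
2. Add a KGA-selective blot to the GAC and candidate blots, covering input, IgG and IP. KGA too dilute to see in lysate may show up after enrichment.
3. Above all, run a matched pulldown from a knockout that lacks GAC but retains KGA. This separates direct KGA capture from mixed oligomers, which partial knockdown cannot do reliably.
4. Run both inputs together, because increased KGA would make cross-capture look worse than it normally is.
5. Accept GAC dependence if KGA and the candidate remain in the knockout input but leave its precipitate. If both still exceed IgG, record "isoform unresolved", since either form could carry the candidate.
6. Resolve such cases by pulling down tagged GAC and tagged KGA separately at similar expression.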